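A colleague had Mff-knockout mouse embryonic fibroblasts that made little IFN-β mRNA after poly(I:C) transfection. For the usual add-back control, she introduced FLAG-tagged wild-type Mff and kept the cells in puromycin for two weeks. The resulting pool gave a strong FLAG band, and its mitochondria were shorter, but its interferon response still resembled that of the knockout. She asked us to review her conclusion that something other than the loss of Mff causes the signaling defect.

An Mff band contains two forms of the protein that do different jobs. Mff that is unphosphorylated at serine 146, an AMPK site, supports MAVS clustering and interferon induction, while the phosphorylated form favors fission. Stably expressed wild-type Mff can become excessively phosphorylated, so her pool could have abundant protein and short mitochondria yet remain unable to signal. Her conclusion is premature.

She should first blot the pool and parental cells for phosphorylated and total Mff and compare the ratios. Cells treated for two hours with 2 mM AICAR or 20 µM compound C give high and low references. A slower-migrating band is another clue, once she allows for the tag.

She should then repeat the rescue transiently.

1. Use full-length, N-terminally FLAG-tagged Mff in pcDNA3.1, and locate the AMPK site in that isoform, since splicing shifts the numbering.
2. Lipofect about 1.25 µg per well of a six-well plate, with no selection. Give parental and knockout controls equal empty vector, and keep unstimulated wells, because DNA alone can induce interferon.
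3. Wait about 24 hours, adjusting the interval with a pilot blot. Keep the cells fed, as energy stress activates AMPK.
4. Transfect 1 µg/mL low-molecular-weight poly(I:C) and collect RNA about eight hours later, before the parental response fades.
5. Check that the phosphorylation ratio is near the parental value, that IFN-β exceeds the empty-vector knockout, and that mitochondrial MAVS staining has turned from diffuse to punctate.

If she needs a permanent line, she should use non-phosphorylatable S146A, alongside wild-type Mff, phosphomimetic S146D and empty vector. S146A restores cytokine induction, although it largely escapes normal metabolic control.

The evidence for this problem is limited to plasmid-selected fibroblasts, and why phosphorylation rises is unknown. Her own blot and transient rescue will show whether it explains her pool.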